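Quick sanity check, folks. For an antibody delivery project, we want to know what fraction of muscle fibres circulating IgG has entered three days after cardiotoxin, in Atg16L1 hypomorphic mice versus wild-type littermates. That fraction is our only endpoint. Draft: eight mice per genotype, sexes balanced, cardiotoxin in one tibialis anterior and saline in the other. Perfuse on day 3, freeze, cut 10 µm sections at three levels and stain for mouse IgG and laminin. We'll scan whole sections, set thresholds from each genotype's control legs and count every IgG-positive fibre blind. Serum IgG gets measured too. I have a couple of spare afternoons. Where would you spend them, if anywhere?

A tibialis anterior cross-section holds roughly two to three thousand fibres, so whole sections put the counting error at around one percentage point. Variation in how much muscle the cardiotoxin reaches will be much larger. Three levels sample that unevenness, and further sections would barely reduce the variation between mice. Eight per genotype can resolve a difference of about one and a half standard deviations, which two afternoons won't improve.

Could the supply of IgG differ enough to matter? It circulates at something like a milligram per millilitre, while an intact fibre contains almost none, so a breached fibre should stand well above background even if one genotype has half as much. Serum measurements will reveal such a difference anyway. Perfusion removes most of the vascular signal, and laminin separates the remaining interstitial staining from fibre interiors tens of micrometres wide. Those same outlines supply the denominator.

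The separate thresholds make me pause, because impaired autophagy could leave some fibres leaky without toxin. However, scattered leaky fibres, including those along the saline needle track, would be a bright minority against thousands of negative ones, and should hardly move the background level. The saline legs will also display any baseline difference between genotypes, so that information is already being collected.

By day three, macrophages are clearing necrotic fibres, and the genotypes might do so at different rates. That would complicate a claim about initial susceptibility to injury or about membrane repair. Here, though, the quantity wanted is the fraction of fibres containing IgG on day three, and differences in clearance are part of what determines it. Extra time points, macrophage stains or fibre size measurements could help explain the number, but would not change it. Similarly, an injected tracer would report permeability during its own circulation window, whereas endogenous IgG has been available throughout.

I don't see an uncontrolled error likely to rival the ordinary variation between animals. Run the study as drafted and keep the afternoons free.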